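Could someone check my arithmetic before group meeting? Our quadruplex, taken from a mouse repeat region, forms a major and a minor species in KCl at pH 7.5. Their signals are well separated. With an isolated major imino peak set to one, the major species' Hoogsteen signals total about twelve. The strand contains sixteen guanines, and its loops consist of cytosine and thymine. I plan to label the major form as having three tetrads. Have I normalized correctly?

Best answer: Imino integrals come only from protons whose lines are narrow enough to see. When a loop C•C pair sits on a tetrad and alternates between protonated and neutral states, the four iminos beneath it can become too broad to detect. Near neutral pH, a four-tetrad fold can therefore integrate to twelve with flawless arithmetic.

To tell, vary the pH of your existing sample. A colder run is unreliable because the loops may keep exchanging. Collect 25 °C spectra around pH 4.5, 5.0 and 5.8, which matter most, and also 6.5, 7.2, 8.3 and 9.4. Skip any further annealing, as it would alter your mixture. At each point, use resolved aromatic peaks to verify that the same two species remain in the same ratio.

Repeat your normalization wherever the major form's imino total is largest, then divide by four. High-pH totals can run low through solvent exchange. Look for a closed cycle of H1–H8 NOEs for each tetrad.

Support for this mechanism is limited, and three may be right. If acid changes the topology, the acidic count cannot settle your question.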